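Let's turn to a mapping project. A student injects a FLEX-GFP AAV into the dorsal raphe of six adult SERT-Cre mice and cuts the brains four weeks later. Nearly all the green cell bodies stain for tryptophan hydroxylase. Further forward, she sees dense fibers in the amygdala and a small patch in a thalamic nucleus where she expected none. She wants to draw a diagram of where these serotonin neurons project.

Notice that she established identity in cell bodies, while her diagram makes claims about axons. Cre-dependent vectors, FLEX included, can express without Cre, and about two thirds of dorsal raphe neurons are not serotonergic. Even with a convincing injection site, roughly 1–10% of labeled ascending axons may be strays. If they converge, they could account for her whole thalamic patch.

So she must stain every candidate field for GFP, the serotonin transporter SERT, and serotonin together. She takes confocal stacks with a 63×/1.4 objective and a one Airy unit pinhole, then follows each green fiber through successive planes. Does SERT or serotonin travel with it? A single overlap could just be a crossing axon.

Only fields with confirmed axons enter the diagram. She lists GFP-only fibers as unconfirmed, since real serotonin axons sometimes stain faintly.

That percentage comes mostly from lox-stop-lox vectors, and we don't know how often false targets arise. She should therefore measure her own specificity, dividing colabeled GFP axon length by total GFP axon length in each region of each mouse.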